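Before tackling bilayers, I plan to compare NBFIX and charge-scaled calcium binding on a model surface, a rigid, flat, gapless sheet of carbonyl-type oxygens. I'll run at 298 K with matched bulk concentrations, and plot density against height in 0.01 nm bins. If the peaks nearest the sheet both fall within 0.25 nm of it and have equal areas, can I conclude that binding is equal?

Many would ask whether the models see different amounts of free calcium, but you've matched the bulk.

You are reading attachment from position, which overcounts when neighbours can't be resolved, as when a microscope assigns a protein on one membrane pit to the pit beside it. That requires bound and unbound objects to overlap in the measurement. They do in phosphatidylcholine bilayers, where water mingles with headgroups, so similar profiles can hide far fewer direct contacts under NBFIX.

Your sheet, though, neither ripples nor admits water. An ion that close is touching it, and an intervening water molecule would lift the ion into clearly separate bins. So integrate the first peaks as usual. Equal areas would mean equal direct binding on this surface at that concentration.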